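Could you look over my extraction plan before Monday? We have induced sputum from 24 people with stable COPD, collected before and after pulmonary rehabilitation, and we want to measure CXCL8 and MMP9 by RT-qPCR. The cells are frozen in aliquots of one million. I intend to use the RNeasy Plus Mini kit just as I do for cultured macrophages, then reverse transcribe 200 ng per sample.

Vortex every aliquot for 5 minutes in Buffer RLT Plus with mixed 0.5 and 1.0 mm ceramic beads before the gDNA eliminator column. Pellet the debris at 12,000 × g for 1 minute, apply the supernatant, and finish without DNase.

Your macrophage protocol probably leaves sputum bacteria intact, so their DNA escapes removal and counts toward your 200 ng. Breaking them first can make that DNA undetectable and avoids repeated, RNA-degrading digestions. The evidence is modest, so confirm clearance with universal bacterial PCR on RNA without reverse transcription, beside a no-template control.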